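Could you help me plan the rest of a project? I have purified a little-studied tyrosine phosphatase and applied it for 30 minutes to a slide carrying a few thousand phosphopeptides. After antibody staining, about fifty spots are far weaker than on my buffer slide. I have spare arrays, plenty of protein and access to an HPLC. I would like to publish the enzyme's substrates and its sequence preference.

Your first task is to establish why those spots faded. Phosphate removal, enzyme covering the epitope and a contaminant acting on the peptides all look alike in your comparison, and each could repeat faithfully. Give most attention to the mutant, the checks for bound protein and the HPLC assay.

1. Run buffer, active enzyme and a catalytic mutant at matched protein concentration. Score well-stained peptides as loss = 1 − (treated signal / buffer signal). The mutant may produce the longer hit list. Follow up shared hits, since a cysteine mutant can hold on to real substrates.
2. Repeat with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Each should protect the signal. Either can also keep enzyme from binding, so protection leaves masking possible.
3. Probe a treated slide with an antibody against your enzyme. Staining at hit positions shows that protein stayed behind.
4. Before phosphotyrosine staining, strip a treated slide and a buffer slide in 6 M and then 3 M urea for 20 minutes each, and wash with water. Returning signal indicates masking, while lasting loss supports a chemical change.
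5. Order your best hits, a randomly picked non-hit and a known substrate as soluble peptides. Stop reactions at several times with 1% trifluoroacetic acid and measure phosphorylated and dephosphorylated forms by HPLC. The hits and known substrate should give product, and the non-hit should not. This is your most direct evidence.
6. Measure initial rates at concentrations spanning KM, fit v = kcat[E][S]/(KM + [S]), and compare kcat/KM with related phosphatases. The slide only ranks what was printed on it. If your best peptide is slow, let structurally similar enzymes suggest non-protein substrates to try.

In the meantime, describe the fifty as candidate substrates with reduced antibody signal, and keep any sequence preference provisional.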